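Read hastily, matching electrical beats in two paced lines of stem-cell-derived heart cells would mean that their genetic difference does nothing. Yet pacing can hide a difference in beat duration, probably because each stimulus arrives before the lines' starting voltages drift apart. Unpaced beats need examining too.

I also read about endothelial cells, where an antibody used to label a secreted protein traps it at the exit. Add an actin-disrupting drug, and secretory granules fuse with one another far more often, probably because membrane retrieval stalls. Neither does much alone.

In both, the means of observation acts on the cells, and applying it to every group doesn't cancel its effect.

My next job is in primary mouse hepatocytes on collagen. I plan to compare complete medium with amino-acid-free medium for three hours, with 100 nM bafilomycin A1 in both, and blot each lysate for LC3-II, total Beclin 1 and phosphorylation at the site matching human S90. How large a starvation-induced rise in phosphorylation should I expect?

Bafilomycin is my pacing electrode, present throughout so that I can measure something else. Phosphorylation, like beat duration, could be altered along the way. The antibody case adds that I can't assume two influences simply sum. If the drug lifts my fed reference, I'll probably see too small a rise and call hepatocytes unresponsive.

In human cancer lines, 100 nM bafilomycin for three hours does induce S90 phosphorylation in fed cells. N-acetylcysteine prevents it, which points tentatively to reactive oxygen species. For hepatocytes this is only a suspicion, and I can't predict a size. I'll run both media with and without drug, and normalise the phospho signal to total Beclin 1. Comparing the two fed lanes should reveal any drug effect. My figure for starvation will be starved divided by fed, using only the drug-free lanes.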